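Peroxide treatment is meant to link pairs of cysteines in a purified protein. It handles exposed pairs well but can leave buried ones largely unlinked, probably because the folded chain keeps it out. In general, a site's readiness to react counts for little unless the reagent arrives.

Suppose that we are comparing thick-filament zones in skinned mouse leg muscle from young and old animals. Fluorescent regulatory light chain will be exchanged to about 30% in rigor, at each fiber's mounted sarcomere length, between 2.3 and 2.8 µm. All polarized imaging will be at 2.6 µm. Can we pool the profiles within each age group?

The share of sites under cover during labeling varies among samples, and covered sites tend to be underlabeled. The parts match as follows:

- The incoming light chain corresponds to peroxide.
- Filament overlap corresponds to the fold.
- Heads within overlap correspond to buried cysteines.

Longer sarcomeres uncover more of the filament center, so a difference in mounting could pass for an effect of age.

In rabbit psoas, rigor exchange can put most label per head in the central P-zone, outside overlap. Access probably counts for more than strain loosening the light chain. Other groups' findings vary, so check this in mouse before pooling. Compare short and long exchange lengths, where the longer should widen the bright center if the explanation holds. Then adopt one exchange length, fit zonal label densities allowing for blur, and compare ages by intensity-normalized orientation.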